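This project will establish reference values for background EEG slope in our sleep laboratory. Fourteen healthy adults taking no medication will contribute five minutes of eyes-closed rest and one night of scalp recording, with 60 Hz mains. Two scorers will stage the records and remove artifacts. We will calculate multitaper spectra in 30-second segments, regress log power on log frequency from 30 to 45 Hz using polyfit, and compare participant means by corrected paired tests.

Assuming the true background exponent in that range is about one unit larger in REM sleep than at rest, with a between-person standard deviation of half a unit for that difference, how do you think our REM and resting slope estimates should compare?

A straight-line fit on log-log axes suits spectra that approximate a single power law, without substantial peaks in the fitted range. EEG often violates that condition at lower frequencies, where resting alpha and sleep spindles can pull the line, so the question is whether your window does too.

It largely avoids those features. Alpha, spindles and most beta activity lie below 30 Hz, your participants take no drugs that enhance fast rhythms, and 60 Hz mains is well beyond ordinary multitaper smoothing. Your window spans about 0.18 decades, so erasing a one-unit difference would take a state-specific tilt of about 1.8 dB, or 50% in power from one end to the other. A weak beta tail could nudge an individual estimate, but a consistent peak of that size is unlikely here. Explicit peak modelling would add little over such a narrow band.

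The fit also treats all recorded power as background. Residual muscle activity can appreciably flatten waking spectra, which would enlarge your contrast, while an instrument noise floor could flatten the weaker REM spectrum and reduce it. With relaxed participants and a suitable amplifier, neither is likely to erase or reverse the assumed difference. They do make your reference values specific to your scalp montage, equipment and filter settings.

You should therefore expect REM slopes to be about one unit more negative than resting slopes, since polyfit returns the negative of the exponent. With fourteen people, the standard error of the difference is about 0.5/√14, or 0.13, giving a rough 95% interval of −1.3 to −0.7 and a paired t statistic around 7.5 in magnitude. Estimation noise from the short resting record will weaken that somewhat, but nearly everyone should show steeper REM slopes, and the comparison should comfortably survive correction.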